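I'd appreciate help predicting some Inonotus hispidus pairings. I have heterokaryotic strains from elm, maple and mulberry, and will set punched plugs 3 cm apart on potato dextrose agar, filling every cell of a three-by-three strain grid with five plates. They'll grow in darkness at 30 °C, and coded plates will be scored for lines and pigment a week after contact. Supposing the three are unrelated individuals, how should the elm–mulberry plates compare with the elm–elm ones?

I start from what happens when two heterokaryotic mycelia of a wood-decay basidiomycete meet. Their hyphae fuse, and if they differ at somatic incompatibility loci, the fused cells die, leaving a sparse or pigmented boundary. Unrelated individuals nearly always differ at some of these loci, whereas two plugs of one strain are identical at all of them.

If I imagine ending up with a misleading result, my first suspect is the culture conditions. Inonotus hispidus readily makes yellow-brown pigment, and on rich agar at 30 °C, colonies might darken or stall wherever they meet because of nutrient depletion or accumulated metabolites. But that would also happen on the elm–elm plates, which share the medium, spacing and age. To spoil the comparison, it would have to produce a self boundary as sharp as a true rejection line. With plugs only 3 cm apart, the margins should meet while still growing actively, so I expect general colouring at most, and the self pairings would reveal anything worse.

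What could go wrong while those self pairings looked perfect? They can't show that a rejection has had time to become visible, so a weak, slow reaction between elm and mulberry might be scored as compatibility. That would require almost no line after a full week of contact. Reaction strength does vary between pairs, but a week on rich medium is ordinarily enough, particularly for unrelated strains of a strongly pigmenting fungus, so I think this is unlikely.

I expect the elm–mulberry plates to show a distinct, persistent demarcation line, probably with brown pigment visible from underneath and a sparse zone or ridged mycelium along it, in both reciprocal cells of the grid. The elm–elm colonies should merge into a continuous mat with no comparable line. That contrast would indicate somatic incompatibility between different individuals, without implying host specialisation.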